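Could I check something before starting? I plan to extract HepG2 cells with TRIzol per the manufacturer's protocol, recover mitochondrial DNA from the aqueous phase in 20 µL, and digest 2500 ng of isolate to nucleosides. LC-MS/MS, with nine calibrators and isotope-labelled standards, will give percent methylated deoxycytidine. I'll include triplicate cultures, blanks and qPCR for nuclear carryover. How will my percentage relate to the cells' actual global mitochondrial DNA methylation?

Your percentage should be a fair estimate of average mitochondrial DNA methylation, provided your qPCR shows negligible nuclear carryover and the methylated signal is within your calibrated range.

You only recover part of the DNA in the aqueous phase, so my first thought is whether TRIzol could sort molecules by methylation. That would need molecules with very different methylation levels, and a solubility difference large enough to separate them. But partitioning depends mainly on the phosphate backbone, pH, size and topology, and a methyl group leaves the charge unchanged. Even 1% methylation would add only roughly 70 methyl groups to a molecule of about ten million daltons. I can't see that moving it between phases, so I'd treat the recovered molecules as representative.

Incomplete recovery then cancels out, because you calculate 100 × 5mdC/(5mdC + dC) within one digest, and the labelled standards correct for ionisation differences. Much of your 2500 ng will be RNA unless you remove it, but ribonucleosides are resolved by mass and retention time, so they stay out of that ratio. The dC signal will tell you how much DNA you really had.

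When you read the qPCR, convert copies to DNA mass. As a rough example, 1% nuclear DNA by mass, methylated at 4%, adds 0.04 percentage points, which you can compare directly with your probably low result. Go ahead, and report the mean and spread of the three cultures.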